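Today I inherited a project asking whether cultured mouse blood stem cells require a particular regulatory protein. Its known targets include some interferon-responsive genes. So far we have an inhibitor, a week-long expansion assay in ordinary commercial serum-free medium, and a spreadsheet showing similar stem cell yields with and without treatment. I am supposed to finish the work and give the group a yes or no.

First I'll read the ingredients, because serum-free often means albumin-based. Those formulations push cells to mature and make inflammatory cytokines, and a reliance on resting interferon signals can disappear against that background. Escalating the inhibitor may never uncover it.

My answer has to wait for a repeat in quieter, albumin-free polyvinyl alcohol medium. I'll run both media side by side, with treated and vehicle wells from every donor, and compare the fold changes in absolute stem cell number. Not every pathway gets masked, so this comparison is my check. Whatever I conclude will name the medium.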